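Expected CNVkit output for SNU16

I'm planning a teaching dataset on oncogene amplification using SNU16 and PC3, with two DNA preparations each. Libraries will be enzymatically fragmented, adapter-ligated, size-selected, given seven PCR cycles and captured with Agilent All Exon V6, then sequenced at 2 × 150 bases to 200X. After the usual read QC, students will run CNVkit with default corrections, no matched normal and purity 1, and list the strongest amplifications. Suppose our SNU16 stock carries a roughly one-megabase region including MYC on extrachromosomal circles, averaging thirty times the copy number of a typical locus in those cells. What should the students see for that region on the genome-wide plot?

Students should see a tall, narrow spike at MYC on 8q24 in both SNU16 preparations, with a log2 ratio near 5 (log2 of 30 is 4.9), placing it among the strongest amplifications.

Uneven capture and PCR bias do distort exome depth without a matched normal, but after CNVkit's corrections the errors are typically around twofold or less per target and partly average out across a segment. They cannot hide a thirtyfold gain. Although the region is gene-poor, CNVkit also uses off-target reads, so a megabase supplies multiple bins. The height and boundaries will be approximate, but the amplification will be unmistakable.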